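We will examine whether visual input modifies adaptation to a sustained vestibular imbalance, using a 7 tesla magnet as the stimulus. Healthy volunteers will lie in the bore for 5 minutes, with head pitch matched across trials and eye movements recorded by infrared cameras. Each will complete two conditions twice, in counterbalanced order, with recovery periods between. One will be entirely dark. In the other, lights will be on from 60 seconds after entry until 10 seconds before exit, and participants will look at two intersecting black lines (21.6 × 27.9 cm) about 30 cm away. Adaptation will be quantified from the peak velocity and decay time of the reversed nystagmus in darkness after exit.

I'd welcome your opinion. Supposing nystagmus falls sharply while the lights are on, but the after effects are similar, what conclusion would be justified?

I first ask what differs between the trials besides vision. Matched head pitch should give each person the same labyrinthine stimulus, and both after effects are recorded in darkness. Fixation could, however, alter velocity storage or leave a brief visual after response, which would not cancel between conditions. Ten dark seconds may not clear that completely, but it should fade much faster than an after effect lasting minutes. It might nudge the peak, but I doubt it could conceal a substantial change in both peak and decay time.

Next I wonder whether a cross gives too little feedback, so that a pattern filling the visual field would reveal a large effect. For that to matter, the cross would have to leave the visual system largely unengaged. Yet at 30 cm it spans roughly 40 by 50 degrees, and its vertical line provides a clear signal of horizontal slip across the fovea. The sharp fall in nystagmus would itself show that the brain is using that signal. A richer pattern might improve suppression a little, but I see little reason to expect it to transform adaptation.

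Could adaptation be finished before the lights come on? Some occurs in the first minute, but it continues over minutes, and vision is available for 230 of the 300 seconds. A strong visual influence would have time to show.

I would therefore conclude that visual fixation suppresses the nystagmus while having little effect on early adaptation to the vestibular imbalance. This supports an adaptive process driven mainly by the sustained vestibular signal, largely independent of the eye movements actually produced. I would state this for a five minute exposure, with the confidence interval on the paired differences showing how much influence remains possible, and leave open what vision contributes over hours or days.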